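When unlike components share one measurement, a strong effect in one can be watered down by the others.

Consider estimating how strongly people correct movement errors. Early attempts, made while they are still learning the task, behave differently from later ones. Fitting them all together understates the correction rate of steady performance.

Likewise, the kinase Akt binds a tiny share of a certain protein complex. Isolating all the complexes shows no change in composition, because most are untouched. Isolating those attached to Akt reveals a large difference.

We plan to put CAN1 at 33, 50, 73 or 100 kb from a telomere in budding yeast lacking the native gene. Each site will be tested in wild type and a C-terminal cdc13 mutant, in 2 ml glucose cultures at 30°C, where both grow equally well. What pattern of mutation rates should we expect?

| Case | Combined measure | Obscured part |
|---|---|---|
| Movement | Whole-session fit | Steady trials |
| Kinase | All complexes | Akt-bound pool |
| Yeast | Growth | Extensively resected cells |

Judging by growth, you would predict no increase anywhere and be severalfold too low at the outer sites.

**What to know:** Normal growth is compatible with hypermutable single-stranded DNA stretching over 70 kb in some cells. Expect increases of roughly sevenfold, fourfold and twofold at the first three sites, and none past about 90 kb. This gradient is empirical and may differ between alleles and arms.

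**What to do:** Check for uncapping with Ddc1 foci. Use at least twelve cultures per strain, adding more at 73 kb, and select at 23°C.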